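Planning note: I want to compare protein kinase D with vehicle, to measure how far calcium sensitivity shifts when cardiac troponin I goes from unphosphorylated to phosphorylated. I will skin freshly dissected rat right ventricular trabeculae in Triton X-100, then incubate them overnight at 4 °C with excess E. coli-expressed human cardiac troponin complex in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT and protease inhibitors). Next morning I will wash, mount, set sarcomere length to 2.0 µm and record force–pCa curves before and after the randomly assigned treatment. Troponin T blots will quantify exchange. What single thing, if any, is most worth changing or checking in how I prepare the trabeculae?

My comparison needs troponin I to be unphosphorylated when I record the first curve. Expression in E. coli ensures that for the protein I add, but the relevant state is the one it has after a night inside a trabecula.

Incomplete exchange will leave some rat troponin I, probably well phosphorylated after the adrenergic surge of euthanasia. My troponin T blots will put an approximate ceiling on that contribution. Rundown is covered by the randomized vehicle group, and fixing sarcomere length controls length-dependent activation. Protein kinase D can also phosphorylate myosin-binding protein C, which affects attribution, although troponin I serines 23 and 24 should dominate the calcium sensitivity shift.

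That leaves the assumption that skinned muscle is enzymatically inert. Triton removes membranes and much of the cytosol, but some kinases, including anchored protein kinase A, can remain with the myofilaments. Freshly dissected tissue has had little time to lose these activities compared with extensively washed or long-stored preparations. I would be supplying an excellent substrate and MgATP for many hours, with nothing to inhibit phosphorylation. EGTA suppresses calcium-dependent kinases only, and cooling slows the others without stopping them. Excess troponin in the bath offers limited protection, because the molecules bound in the lattice are those nearest any retained kinase.

I cannot tell from the recipe how much phosphate would accumulate. If it were substantial, both groups would start partly desensitized, and protein kinase D would produce a misleadingly small shift. The exchange blots would look excellent and the vehicle curves would be stable, so neither would warn me. Simply omitting ATP would put the muscle into rigor, and I would prefer evidence before altering the exchange conditions.

The risk most worth checking is therefore phosphorylation of the recombinant troponin I during the overnight exchange. I will run a few exchanged, washed, untreated trabeculae on a Phos-tag troponin I blot beside the input complex. If phosphorylation exceeds what residual rat protein can explain, I will add a reversible kinase inhibitor during exchange and wash it out before recording.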